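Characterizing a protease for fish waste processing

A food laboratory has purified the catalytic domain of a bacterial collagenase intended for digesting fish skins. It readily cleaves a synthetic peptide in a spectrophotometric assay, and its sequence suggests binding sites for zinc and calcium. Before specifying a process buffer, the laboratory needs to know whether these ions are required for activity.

Remove the metals and replace them, remembering that chelators are not interchangeable. The collagenase T peptidase domain recovers from EDTA given zinc and calcium together, whereas neither metal nor both reverses overnight 1,10-phenanthroline treatment. Failed rescue can therefore conceal real dependence.

Because findings differ among laboratories and enzymes, test each chelator at 10 mM overnight at 4 °C, beside a mock. Desalt, then supply nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both. Choose by recovery relative to the fully supplemented mock. Substantial activity can survive chelation, so anticipate a few-fold rise.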